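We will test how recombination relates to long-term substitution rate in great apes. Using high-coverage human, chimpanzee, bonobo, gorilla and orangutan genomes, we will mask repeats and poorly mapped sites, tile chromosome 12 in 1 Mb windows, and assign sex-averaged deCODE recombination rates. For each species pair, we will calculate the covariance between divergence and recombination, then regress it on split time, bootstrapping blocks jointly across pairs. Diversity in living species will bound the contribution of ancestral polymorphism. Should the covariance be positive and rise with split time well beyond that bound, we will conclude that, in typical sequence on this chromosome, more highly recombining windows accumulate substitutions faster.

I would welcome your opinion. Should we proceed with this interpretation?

Divergence between two species combines variation inherited from their ancestor with substitutions accumulated since the split. Linked selection can make the first part track recombination, but only the second should keep growing with time, so the logic is sensible. Ancestral populations may have been more diverse than living ones, yet a sustained rise well beyond the bound would be hard to explain that way. Joint bootstrapping accounts for pairs sharing branches. Hotspots move quickly, but megabase rates are more stable, and map changes, including those around inversions, should mostly weaken the signal.

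The harder step is getting from a covariance to typical sequence. Covariance describes the bulk of the data well when many observations contribute comparably. Here, each window contributes its recombination deviation multiplied by its divergence deviation, so a few windows extreme in both can dominate. Chromosome 12 gives us roughly 130 windows, and those near its ends are likely to be just such extremes. They recombine heavily, especially in males, and tend to diverge faster, whether through biased gene conversion or other regional effects on mutation.

Suppose we draw a flat cloud for the interior and a dozen terminal windows at the upper right. The covariance is positive. Because those regions have remained near the ends across these apes, their excess substitutions accumulate, and the covariance rises with split time beyond the polymorphism bound. We get the whole predicted result with no relationship across roughly nine tenths of the chromosome. Repeat masking leaves the unique sequence in those regions, and most bootstrap samples will still contain some terminal blocks.

I would proceed with one precaution: repeat the analysis, including the bound, after excluding roughly 10 Mb from each end, comparing slopes scaled by recombination variance because trimming narrows its range. If the rise persists, your interpretation is reasonably supported. If it disappears, we should report an association driven by the chromosome ends. I am fairly sure the untrimmed result risks overgeneralising, though the interior may well show a real, weaker effect.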